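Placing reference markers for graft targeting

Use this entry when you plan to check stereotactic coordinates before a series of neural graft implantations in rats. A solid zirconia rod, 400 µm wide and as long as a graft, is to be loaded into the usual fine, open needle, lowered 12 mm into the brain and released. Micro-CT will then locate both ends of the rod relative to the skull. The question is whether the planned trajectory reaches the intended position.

Use the ordinary open needle. Delivery is a concern when the needle carries a soft, agarose-encased neural graft. In rat brain, such grafts occasionally arrive with compressed cell aggregates and wavy axons, according to limited qualitative histology. The load here is solid ceramic, which will not shorten or buckle from loading, friction in the bore or contact with brain tissue.

1. Level the anesthetized rat's skull in the frame, because any tilt shifts a deep target.
2. Load the sterile rod and bring the plunger up to its rear end, so that its starting position is known.
3. Zero the needle tip at bregma, which gives the surgery and the scan a shared landmark.
4. Open the dura so that the needle enters cleanly, and advance to 12 mm.
5. Hold the plunger still and withdraw the needle, which leaves the rod at depth without driving it farther.
6. Scan the head, measure the rod's offset from the target, and correct the planned coordinates by that amount.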